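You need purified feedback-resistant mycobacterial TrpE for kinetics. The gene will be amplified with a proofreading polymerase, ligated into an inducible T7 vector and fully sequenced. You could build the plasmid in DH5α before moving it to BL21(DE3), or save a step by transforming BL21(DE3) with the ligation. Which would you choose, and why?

PCR errors are the familiar concern, but proofreading and full sequencing cover them. A subtler issue is propagating the gene for an enzyme that escapes feedback, since uncontrolled activity can harm the host and select against correct clones. This is probably why resistant trpE under the constitutive hsp60 promoter can fail in DH5α, even on rich medium, and why those ligations are best electroporated straight into mycobacteria.

Such harm requires expression, however. DH5α has no T7 RNA polymerase, so this gene will remain essentially silent during cloning, and these variants can be cloned and expressed in E. coli with an inducible T7 vector. I would take the ordinary DH5α route for its efficient transformation and good plasmid preparations, then transfer the sequenced plasmid to BL21(DE3) and induce.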